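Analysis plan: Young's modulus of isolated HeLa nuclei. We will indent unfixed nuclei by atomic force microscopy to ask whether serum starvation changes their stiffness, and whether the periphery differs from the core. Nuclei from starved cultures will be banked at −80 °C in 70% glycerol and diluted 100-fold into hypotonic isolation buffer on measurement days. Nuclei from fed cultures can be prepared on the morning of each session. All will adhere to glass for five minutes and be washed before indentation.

As scheduled, only the starved nuclei would pass through frozen storage. At this point after dilution, banked HeLa nuclei are roughly 25% narrower and a third lower than fresh ones. Because dimensions enter the modulus calculation, a storage difference could be read as an effect of starvation. We will therefore proceed as follows.

1. Bank both groups identically, and measure them at the same time after dilution in one buffer, since stored nuclei respond to its composition.
2. Beforehand, split one isolation into fresh, glycerol-only and glycerol-frozen portions. Measure about 20 brightfield widths per portion in that buffer, at five minutes and at one to two hours. If the gap closes, lengthen equilibration. If glycerol alone leaves a lasting gap, try another medium.
3. Measure every indented nucleus's width optically and its height by atomic force microscopy. Enter both into a contact model that includes adhesion.
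4. Image a few nuclei in three dimensions, looking for calculated and imaged contact radii within about 15% of each other.
5. Confirm that independent preparations of each condition agree in size and modulus.
6. Apply no size correction to the moduli. Apparent modulus varies roughly as the inverse square of radius across cell lines, but that trend mixes differences between lines with the role of size in the calculation.

Why are the banked nuclei smaller? Freezing is the probable cause, although its contribution has yet to be disentangled from that of glycerol.

Stored nuclei retain a softer periphery and a stiffer core, but whether their absolute stiffness shifts is unknown. We will use identically banked nuclei for both questions and report the moduli as those of stored nuclei.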